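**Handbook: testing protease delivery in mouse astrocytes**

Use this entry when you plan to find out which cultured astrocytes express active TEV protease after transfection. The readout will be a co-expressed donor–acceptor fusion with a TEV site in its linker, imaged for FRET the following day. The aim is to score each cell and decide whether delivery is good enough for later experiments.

A hasty score would count every cell with substantial FRET as a delivery failure. Yet in human HeLa cells, Cerulean–Venus reporters with a canonical site directly before the acceptor keep more than half their FRET overnight, even with abundant protease.

1. Keep glycine at P1′, because methionine there nearly abolishes cleavage in HeLa cells.
2. Insert FLAG directly after that glycine. This matters most, since in those cells it gives nearly complete cutting with much less protease plasmid. In astrocytes, treat it as a starting design whose performance needs measuring.
3. Compare 0, 100 and 850 ng of protease plasmid with 100 ng of reporter in 12-well plates. The zero dose defines uncut FRET, and the high dose shows whether more enzyme helps.
4. Measure FRET and donor-to-acceptor ratio per cell, because averages hide uneven cutting. Well-cut cells with intact acceptor show FRET near zero and a ratio near one.
5. If much stays uncut at 850 ng, try new flanking residues or move the site before blaming delivery. Otherwise, score delivery with the FLAG reporter against the zero-dose well.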